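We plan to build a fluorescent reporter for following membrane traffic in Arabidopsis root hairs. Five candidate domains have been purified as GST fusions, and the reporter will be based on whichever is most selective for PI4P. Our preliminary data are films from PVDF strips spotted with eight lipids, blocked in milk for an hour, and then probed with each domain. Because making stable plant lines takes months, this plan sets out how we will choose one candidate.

A spot appears on film only if the domain reaches lipid head groups on the membrane. Blocker applied beforehand can weaken or erase that signal, possibly by covering these small targets. Lipids may be affected unequally, so a promiscuous domain could look selective. We will therefore base our choice on new strips that are blocked and probed simultaneously.

Lipids will be spotted in tenfold steps from 10 to 0.01 mg/mL and dried for 45 minutes. Each dry strip will go directly into fresh 5% skimmed milk in PBST (PBS with 0.1% Tween 20) already containing one domain at 2 µg/mL. After 1.5 hours at room temperature and four 10-minute PBST washes, we will detect the tag with antibodies. Controls will be solvent, a nonbinding lipid, GST alone and a known binding pair.

Evidence for this order is limited, so we will also run pre-blocked duplicates, matching protein incubation time and exposure. A blank found only after pre-blocking will not count toward selectivity. The leading candidate's preference must be confirmed by liposome sedimentation before any plants are transformed.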